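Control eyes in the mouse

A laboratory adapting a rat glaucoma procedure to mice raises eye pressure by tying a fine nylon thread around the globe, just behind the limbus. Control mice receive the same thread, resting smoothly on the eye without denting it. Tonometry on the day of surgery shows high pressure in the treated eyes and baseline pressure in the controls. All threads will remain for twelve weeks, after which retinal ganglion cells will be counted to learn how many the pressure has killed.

These controls need a much slacker loop and continued monitoring. In rats, a thread that simply rests on the eye can leave pressure normal at surgery and then roughly double it within three to five weeks, even after the eye has stopped growing. Affected controls lose ganglion cells, so the injury in the treated group looks smaller than it is. The evidence is limited and does not cover mice, which makes a pilot necessary.

Tie the pilot loops so that the exposed thread stands visibly clear of the conjunctiva once the knot is complete. Room for forceps is insufficient, since a flat loop offers that too. Photograph each eye, follow its pressure for at least five weeks, and reproduce the fit of those that remain normal.

In the main experiment, measure all groups weekly, awake and at the same hour. Decide beforehand what qualifies as a control. A workable rat criterion is at least 80% of readings below 20 mmHg, but check that cutoff against mouse baselines. Examine each eye for upward drift and report every exclusion.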